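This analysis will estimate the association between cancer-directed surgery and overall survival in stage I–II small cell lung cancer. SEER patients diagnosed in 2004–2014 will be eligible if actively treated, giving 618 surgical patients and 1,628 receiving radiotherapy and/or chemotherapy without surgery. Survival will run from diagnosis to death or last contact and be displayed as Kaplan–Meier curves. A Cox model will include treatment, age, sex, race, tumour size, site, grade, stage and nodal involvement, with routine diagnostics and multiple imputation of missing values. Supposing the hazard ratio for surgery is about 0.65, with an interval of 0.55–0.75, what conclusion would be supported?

Let's start with who gets an operation. Surgical patients may be younger, with smaller, earlier tumours, which could flatter the Kaplan–Meier curves. But our Cox model includes age, size, stage and nodes. To produce 0.65 from those recorded differences alone, we would need substantial mismodelling, which is unlikely with sound diagnostics.

Next, we start the clock at diagnosis, so patients must survive until surgery. However, our comparators also had to survive until treatment, and resection often establishes the diagnosis itself. Any difference in waiting is probably weeks, too little to explain this result.

What can't we adjust for? SEER lacks performance status, lung function and comorbidity, and surgery uncovers nodal disease that clinical staging misses. Our surgical group is therefore probably fitter and more accurately staged. That could explain a sizeable share of the gap, so it limits a causal claim, although our stated aim is an association.

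We can conclude that, among actively treated stage I–II patients, surgery was associated with longer overall survival, with about a 35% lower hazard of death (interval 25–45%) after adjustment for the recorded factors. How much of that advantage surgery itself causes remains unsettled.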